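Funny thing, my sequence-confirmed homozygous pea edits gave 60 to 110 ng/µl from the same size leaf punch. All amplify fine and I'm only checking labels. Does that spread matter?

No, that spread doesn't matter. A roughly twofold range is normal for leaf punches, because leaf age, grinding and recovery all vary, and it says nothing about the edits. Since everything amplifies, use the preps as they are and carry on checking labels.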